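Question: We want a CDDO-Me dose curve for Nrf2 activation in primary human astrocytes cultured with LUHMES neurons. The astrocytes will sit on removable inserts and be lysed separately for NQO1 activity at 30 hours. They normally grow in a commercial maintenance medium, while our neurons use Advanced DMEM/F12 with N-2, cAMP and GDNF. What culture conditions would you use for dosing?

Best answer: People often worry about neuronal protein diluting the signal, but separate lysis deals with that. Think about which cells must change medium, because an unfamiliar formulation may feed the pathway you're probing and conceal a drug's effect. Pharmacologists meet this when a sphingosine kinase inhibitor needs excessive doses in serum, possibly because serum contains the enzyme's lipid product.

Adopt the neurons' medium and your zero-dose wells may start near the top, flattening the curve of a potent drug. That Advanced DMEM/F12 formulation can activate astrocytic Nrf2 by itself, so expect Keap1-directed compounds to give roughly nothing over vehicle. The reason is unknown, and the baseline rises even without cAMP, GDNF or neurons.

Try Neurobasal/B-27 before supplement dropouts or more replicates. Its support is limited to astrocytes alone, with 20 mM added KCl. Compare it with both your media on astrocytes at co-culture density, using vehicle or 10 nM CDDO-Me for 30 hours. If baseline and induction resemble those in maintenance medium, check differentiation and induction in co-culture, then run your curve.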